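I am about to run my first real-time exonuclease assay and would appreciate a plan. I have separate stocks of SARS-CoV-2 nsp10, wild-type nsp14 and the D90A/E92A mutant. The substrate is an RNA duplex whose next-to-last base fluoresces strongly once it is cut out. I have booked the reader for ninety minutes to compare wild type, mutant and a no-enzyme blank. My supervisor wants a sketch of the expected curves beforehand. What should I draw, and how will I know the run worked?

A hasty sketch would put the mutant on top of the blank and treat any rise as a failed run. Whether D90A/E92A is fully dead is disputed. It may lag and then climb slowly with nsp10, yet other labs see nothing by FRET or gels, even with ample enzyme. Draw a quick wild-type plateau and a flat blank, and leave the mutant for your pilot to settle.

Use about 10 µM RNA, 0.01–0.1 µM nsp14, tenfold more nsp10 than nsp14, and 2 mM magnesium at 30°C. For 2-aminopurine, excite at 310 nm and read at 380 nm. Continue well past the wild-type plateau, since the two excisions needed can delay a weak signal.

Include every protein alone, the mutant too, at its concentration in the mixture. If one gives a comparable rise, suspect contaminating RNase. A rise only after mixing supports intrinsic catalysis, though it cannot rule out wild-type carryover.

Take the blank as zero, compare lags and later slopes per unit enzyme, and cross-check on a gel. Report whether activity was detected, with your conditions and detection limit.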